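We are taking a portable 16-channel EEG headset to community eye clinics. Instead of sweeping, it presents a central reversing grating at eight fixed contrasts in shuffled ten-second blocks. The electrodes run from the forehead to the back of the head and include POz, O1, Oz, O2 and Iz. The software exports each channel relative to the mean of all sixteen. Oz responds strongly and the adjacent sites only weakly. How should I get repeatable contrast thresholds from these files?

The steep drop from Oz to its neighbors is the useful detail. Those sites carry little response but probably much of the same background activity, which makes them a good reference. Your sixteen-channel mean cancels less of that background and can bring in forehead muscle noise. Shuffling the contrasts changes none of this.

Check that all five posterior channels are clean, then compute Oz − (Oz + O1 + O2 + POz + Iz)/5. The exported reference drops out, leaving an approximate Laplacian. Having Oz inside the parentheses merely scales the result by 0.8 relative to using its neighbors alone.

Average the phase-aligned repeats at each contrast, take the amplitude at the reversal rate, and express it as a z-score against nearby frequency bins. Find where z stops consistently exceeding 2.33, applying one rule to everyone. Voltages will fall, but z can rise and thresholds can become more stable.

The gain on your headset needs measuring, so record two runs and compare failed estimates and agreement under each reference. Validate against behavioral testing before interpreting the thresholds clinically.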